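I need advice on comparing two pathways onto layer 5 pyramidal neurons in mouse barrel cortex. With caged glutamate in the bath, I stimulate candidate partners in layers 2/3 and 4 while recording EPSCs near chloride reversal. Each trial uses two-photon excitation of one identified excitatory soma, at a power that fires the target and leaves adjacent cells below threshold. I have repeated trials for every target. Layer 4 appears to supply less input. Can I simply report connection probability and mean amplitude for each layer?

Each EPSC in an optical map arises when released glutamate makes a presynaptic cell spike and that spike reaches a synapse on your recorded neuron. A broad one-photon flash also excites nearby parvalbumin interneurons, which fire sooner and can apparently prevent that presynaptic spike. The loss differs among layers, so such maps benefit from brief optogenetic silencing of those interneurons.

You stimulate one soma at a time with two-photon excitation, and the neighbors stay below threshold. The flash therefore recruits no early inhibitory volley to stop your target from firing, and you can use the standard analysis.

Call a target connected when EPSCs follow it at a consistent short latency, more often than spontaneous events would predict. Exclude direct glutamate responses. For each layer, divide connected targets by tested targets, and calculate the mean amplitude of the connections. Give confidence intervals that account for targets sharing a recorded cell or animal. If layer 4 still comes out weaker, report that, with the usual caveat that slicing cuts some axons.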